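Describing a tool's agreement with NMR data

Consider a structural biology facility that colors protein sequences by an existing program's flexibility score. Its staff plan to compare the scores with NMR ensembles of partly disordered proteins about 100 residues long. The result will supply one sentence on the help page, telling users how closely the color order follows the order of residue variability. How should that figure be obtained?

Ordinary correlation is sufficient. A claim to have advanced flexibility prediction would require beating predicted coil > strand > helix, which several established tools do not significantly do. The help page, however, only describes agreement, and a correct ranking serves users whether it comes from loops or tails.

Calculate each residue's RMSD as an average over sliding 10-residue windows, superposed one at a time. Within each protein, take the Spearman correlation between those values and the program's scores. Put the median and interquartile range across proteins on the help page.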